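When you use an FHA domain as a live-cell phosphorylation sensor, it is unsafe to infer its target from the pThr+3 residue or local phosphopeptide alone. Swapping motifs between substrates can leave the old target recruiting the sensor, although more weakly, while the new one recruits nothing detectable despite being phosphorylated. An apparently general kinase reporter can also depend on just one substrate.

Establish the target genetically, which works whatever causes the preference, and then look beyond the motif.

1. Make each candidate substrate non-phosphorylatable by changing its phosphoacceptor threonines to alanine. Confirm by anti-phosphothreonine blot that the others remain phosphorylated.
2. Image the sensor in each mutant alongside wild type. Expect removal of a dominant site to erase most or all localized signal, and removal of the others to change little. This identifies the required phosphosite, although recruitment could run through a partner that depends on it.
3. As a workable way to find additional contacts, model the domain with each phosphorylated substrate in AlphaFold3 and inspect interfaces outside the phosphopeptide. Docking confidence alone does not identify the target.
4. Mutate the predicted contact on the substrate, on the sensor, and on both. Quantify localized signal, blot for phosphorylation and sensor expression, and look for aggregates, which complicate interpretation of sensor mutants.

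Recruitment in cells depends on target concentration and accessibility as well as affinity. In pneumococcus, residues outside the motif contribute too: mutating either side of a predicted contact between a DivIVA helix and an FHA loop lowers recruitment, and mutating both lowers it further. Whether this contact explains why swapping fails is unknown. The dominant substrate may instead offer the most abundant or accessible phosphothreonine.

The swap and contact behavior is established for the OdhI FHA domain in Streptococcus pneumoniae R800 derivatives, with swapping limited to DivIVA and MacP. Several other FHA domains also depend on DivIVA phosphorylation to localize there. Elsewhere, treat the motif as a clue to the target and a swap as unproven.

To check a swap in your system, image each motif chimera with the other substrate non-phosphorylatable, confirming phosphorylation by blot. Use motif editing if recruitment follows the motif.

Otherwise, the first thing to try for retargeting, still untested, is transferring the second surface together with the motif in cells lacking the original phosphosite. This would probably fail if abundance or accessibility drives the preference. By default, assign your sensor's target with phosphosite mutants rather than from its motif.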